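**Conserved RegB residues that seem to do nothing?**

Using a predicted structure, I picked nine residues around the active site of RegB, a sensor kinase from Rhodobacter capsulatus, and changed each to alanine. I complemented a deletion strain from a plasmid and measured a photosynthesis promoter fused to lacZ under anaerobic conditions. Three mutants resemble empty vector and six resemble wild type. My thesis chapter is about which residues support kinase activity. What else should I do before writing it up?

**Accepted answer**

Most people would run a Western, add replicates and declare the six residues unimportant. But a kinase with much of its activity gone can still phosphorylate enough regulator for a full response. The blot shows that protein is present, and replicates measure the same full response more precisely. You need to measure autophosphorylation directly.

1. Keep your reporter data and check receptor abundance in the three defective mutants. Regard the other six as unresolved.
2. Purify the variants, those six first, along with wild type and a control whose phosphoaccepting histidine is replaced by alanine. RegB has no receiver domain. For a kinase that does, you would also change the receiver aspartate to alanine throughout.
3. Run a wild-type time course with [γ-32P]ATP and select times in the linear range. A late endpoint can hide a defect all over again.
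4. Label equal amounts of each protein for those times and separate by SDS-PAGE. Measure label by autoradiography and protein by Coomassie staining, in at least three repeats.
5. Plot background-subtracted label per protein against time. Divide the mutant slope by the wild-type slope.
6. Choose a cutoff outside the variation among wild-type preparations. Half is a sensible but arbitrary start. Make no call if the confidence interval spans it.

| lacZ output | Labeling rate | Conclusion |
|---|---|---|
| Normal | Reduced | Important, masked in cells |
| Normal | Normal | Unimportant under these conditions |
| Defective, protein present | Reduced or absent | Important |
| Defective | Normal | Unresolved; test phosphotransfer, phosphatase activity and localization |

Report both assays, and check weak variants for aggregation on a size-exclusion column. A protein that works in cells but shows no labeling may have been damaged during purification, or may be below your detection limit.

There is no established rate at which reporters miss such defects, so you cannot guess how many of your six are affected. If you can't do the biochemistry, describe them as "sufficient for reporter control; kinase contribution undetermined."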